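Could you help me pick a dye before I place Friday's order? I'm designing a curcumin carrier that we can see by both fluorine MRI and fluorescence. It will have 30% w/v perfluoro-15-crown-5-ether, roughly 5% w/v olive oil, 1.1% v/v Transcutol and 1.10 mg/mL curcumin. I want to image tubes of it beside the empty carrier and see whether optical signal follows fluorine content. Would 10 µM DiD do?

Each tube's fluorescence comes from how much carrier it holds and how bright that carrier is. With curcumin aboard, your DiD carrier can be dimmer, even though their peaks are far apart, whereas DiR stays about as bright. This is only lightly tested, so confirm it. Make at least two loaded and two empty batches the same day from one dye stock, and store them together. Read them side by side, neat through 1:16 in water, looking for agreement within batch scatter. Separately compare 37 °C with 4 °C, since both dyes fade warm. Order DiR.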